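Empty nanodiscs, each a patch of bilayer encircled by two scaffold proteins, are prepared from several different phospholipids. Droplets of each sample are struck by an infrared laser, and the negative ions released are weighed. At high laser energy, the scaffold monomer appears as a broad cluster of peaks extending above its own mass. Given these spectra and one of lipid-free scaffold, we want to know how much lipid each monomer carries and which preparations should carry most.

A scaffold of mass S carrying k lipids of mass m weighs S + km. Because k varies between ions, the signal becomes a ladder with spacing m on a mass scale.

An envelope spanning N extra rungs is roughly Nm wider than the bare peak. Using full widths at half maximum therefore gives N = (lipid-bearing width − bare width) / m. This count describes spread. Averaging S + km gives a different quantity, the true mean, which equals the centroid shift divided by m.

Now consider what sets k. It counts survivors of disruption, so comparisons require homogeneous discs and fixed laser energy. Polar bonds strengthen without water, which suggests that anionic or hydrogen-bonding headgroups should survive best. However, that argument assumes that headgroups provide the grip, whereas the scaffold mainly touches tails.

This explanation is untested, but the practical rule is to consider chains first. Expect dioleoyl phosphatidylcholine, phosphatidylglycerol and phosphatidylserine to tie. Short saturated chains roughly halve N for phosphatidylglycerol while barely affecting phosphatidylcholine, and smaller scaffolds retain fewer lipids. Believe gaps of one or two only if replicates separate them.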